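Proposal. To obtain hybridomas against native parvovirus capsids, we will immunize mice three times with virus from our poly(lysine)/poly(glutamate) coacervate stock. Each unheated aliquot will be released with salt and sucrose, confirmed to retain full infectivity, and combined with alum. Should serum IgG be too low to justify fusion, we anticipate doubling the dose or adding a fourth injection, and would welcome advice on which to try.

Review. Degraded antigen is the usual suspect, but full infectivity argues against gross damage. Both fallbacks, however, deliver more of a mixture in which the active ingredient is still accompanied by its carrier. If a carrier interferes, scaling up raises the interference along with the ingredient.

Here each extra capsid brings the same share of polypeptide, which may mask epitopes or compete for alum. You could use up weeks and animals, then wrongly decide that the capsid is a poor immunogen.

Change the preparation first. Parvovirus recovered this way raises less IgG with alum than free virus, even when fully infectious. The evidence is limited and the mechanism open, but the polypeptides are more likely an obstacle than a second adjuvant. Make never-encapsulated virus, at the original antigen and alum doses, your first fallback. If none is available, try removing the polypeptides before adding alum, or using shorter chains that dissociate more readily. Neither has been validated, so require an improved titer against native capsids before committing to fusion.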